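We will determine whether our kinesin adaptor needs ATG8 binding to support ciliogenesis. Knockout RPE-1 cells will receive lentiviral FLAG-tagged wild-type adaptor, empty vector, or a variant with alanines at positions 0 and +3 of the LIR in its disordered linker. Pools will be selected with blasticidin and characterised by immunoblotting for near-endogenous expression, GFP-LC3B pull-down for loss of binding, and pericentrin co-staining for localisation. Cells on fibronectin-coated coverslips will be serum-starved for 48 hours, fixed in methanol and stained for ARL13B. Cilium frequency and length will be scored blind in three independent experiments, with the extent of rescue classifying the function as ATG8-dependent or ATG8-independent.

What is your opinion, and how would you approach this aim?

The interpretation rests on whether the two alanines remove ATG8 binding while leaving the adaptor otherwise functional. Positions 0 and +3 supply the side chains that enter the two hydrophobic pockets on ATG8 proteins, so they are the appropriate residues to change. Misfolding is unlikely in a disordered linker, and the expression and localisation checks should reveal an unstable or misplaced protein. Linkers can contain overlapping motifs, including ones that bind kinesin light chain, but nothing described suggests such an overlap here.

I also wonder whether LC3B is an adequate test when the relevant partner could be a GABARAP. The two pockets are conserved, but residues flanking the core also make contacts, and these differ among the six paralogs. Where those contacts are strong, useful binding could survive the alanines. The mutant might then fail the LC3B pull-down, build cilia through another paralog, and lead us to call an ATG8-dependent function independent. Two alanines often suffice, but one bait cannot show that they do here.

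I would make two changes. First, build a linker deletion covering the core and its C-terminal flank, roughly positions −1 to +8. Second, compare both mutants with wild type for binding to LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2. Both would enter the cilia assay, but I would read rescue as independence only for a mutant with strongly reduced binding to every paralog that wild type binds.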